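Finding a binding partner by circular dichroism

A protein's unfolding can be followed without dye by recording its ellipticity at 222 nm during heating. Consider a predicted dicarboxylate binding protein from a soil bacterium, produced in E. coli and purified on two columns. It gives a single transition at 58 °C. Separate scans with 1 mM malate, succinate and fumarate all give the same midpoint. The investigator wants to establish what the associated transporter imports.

Most people would first order more compounds. However, these acids are ordinary host metabolites, and the protein may have carried one through both columns. Changing the detector does nothing to empty a binding site. A conventionally purified protein can appear indifferent to its true ligand and then shift by some 10 °C after exhaustive dialysis. Although equilibrium theory predicts that a millimolar excess should stabilise occupied protein too, that prediction cannot replace a retest.

1. Dialyse against about four successive changes of buffer with strong agitation. Repetition matters because empty protein recaptures released ligand. The fraction free to leave is roughly KD/(KD + [empty protein]), so a KD of 0.1 µM and 10 µM empty protein slow removal about a hundredfold.
2. Repeat the original scans with 20–40 µM protein and 1–2 mM compound, using a short path cell and matched blanks. These first two steps matter most. Then cover the remaining dicarboxylates, since annotations predict classes better than individual substrates.
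3. If nothing responds, unfold in 6 M guanidine hydrochloride, refold through two dialyses and filter. Confirm a cooperative transition and rescreen. That transition indicates folding but does not prove the site empty.
4. Examine shifts of about 2 °C or more by isothermal titration calorimetry. Include related acids, as shift size is a poor measure of affinity.
5. Check the fitted stoichiometry, which should approach one if concentrations are accurate. A much lower value suggests residual ligand or inactive protein, so strip further and look for a rise.
6. Try other compound classes if the stripped protein stays unresponsive.

The evidence covers few proteins, and carryover is inferred from recovered binding. A lower baseline midpoint supports removal in your own sample, while mass spectrometry tests occupancy directly. A final negative still leaves open an untested ligand, persistent occupancy or faulty refolding.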